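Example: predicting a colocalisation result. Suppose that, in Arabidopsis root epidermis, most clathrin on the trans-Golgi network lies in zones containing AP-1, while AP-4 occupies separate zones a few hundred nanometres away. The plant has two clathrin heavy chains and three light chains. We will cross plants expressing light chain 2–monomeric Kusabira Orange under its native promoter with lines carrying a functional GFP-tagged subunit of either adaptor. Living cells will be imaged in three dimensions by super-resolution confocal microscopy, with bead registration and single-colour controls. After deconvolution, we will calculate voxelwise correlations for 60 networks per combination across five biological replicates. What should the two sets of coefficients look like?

Clathrin assembles from three-legged units, each containing three heavy chains that can each bind a light chain. A coat contains dozens of these units, drawn from a common cytoplasmic pool. Adaptors recruit them mainly through the heavy chains, so a fluorescent light chain reports where coats have assembled.

Might light chain 2 mark only some coats and give a misleading picture? To change the comparison, it would have to be largely excluded from AP-1 coats or strongly concentrated beside AP-4. The light chains share a conserved heavy-chain-binding region, however, and even a small coat offers roughly a hundred binding sites. Untagged isoforms will dilute the signal, but nearly every coat should include tagged molecules, and correlation depends on the spatial pattern more than on absolute brightness. Light chain 2 is a suitable marker here.

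The clathrin–AP-1 coefficients should therefore be clearly positive and substantially higher than the clathrin–AP-4 coefficients. The AP-1 values will fall short of 1 because of noise and imperfect overlap. The AP-4 values should be low, perhaps near zero or slightly negative within a tight outline of the network, or weakly positive if blur and shared background contribute. A separation of a few hundred nanometres is resolvable with this method, and the beads and single-colour controls guard against misalignment and bleed-through. Individual networks will vary, but AP-1 should rank above AP-4 across the five replicates.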